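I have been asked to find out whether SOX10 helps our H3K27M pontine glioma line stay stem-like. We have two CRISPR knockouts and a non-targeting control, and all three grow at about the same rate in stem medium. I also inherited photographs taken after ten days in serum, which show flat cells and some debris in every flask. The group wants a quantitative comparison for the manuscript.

Writing "little effect" from these photographs would mistake a shared early response for the outcome. Both genotypes attach, and controls may regrow floating spheres only after two to three weeks of dying. I need at least four to five weeks in serum.

I will seed one million dissociated, serum-naive cells per uncoated T25, since resistant cells are rare. The medium will be DMEM/F-12 with 10% FBS, without B27 or growth factors, and stem-medium flasks will run alongside. Twice weekly I will change half the medium and return the floaters, without passaging.

A control pilot will fix my counting day. I will count floating spheres in ten random fields, multiply the mean by flask area over field area, and do three independent experiments.

At week ten I must harvest spheres and adherent cells separately. Attached controls can silence the target, so a pooled lysate could look like a knockout.

This behavior is known from few lines. If my controls produce nothing after a few months, the readout says nothing about SOX10.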